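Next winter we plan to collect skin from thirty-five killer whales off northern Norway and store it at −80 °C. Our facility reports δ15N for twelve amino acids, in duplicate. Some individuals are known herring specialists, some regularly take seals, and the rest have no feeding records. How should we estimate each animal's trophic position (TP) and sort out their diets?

You will be turning a difference between two signals into a number of feeding steps. That works only if the difference grows by the assumed amount in your animal. When the reference climbs along with the signal, some of the steps disappear.

Phenylalanine, the reference here, appears to do this, which partly explains why its customary pairing with glutamic acid puts killer whales near TP 2. You would have them feeding below their own herring.

Proline gives plausible values in Norwegian skin, perhaps because it is abundant there and less sensitive to diet quality. Reject peaks too small for duplicates to agree, then use TP = 1 + (Pro − Phe − 3.1)/4.5 for everyone. Other labs have had mixed success, including misranked species, so check your known feeders first against one plus their diet-weighted mean prey TP. With herring at 2.7, specialists should be near 3.7, though the formula may read about half a level higher. Do not rely on it if it misses badly, and confine comparisons to skin from this population.

Neither TP nor threonine will reliably reveal occasional seal-eating. For that, cluster untransformed values of alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine, using Euclidean distance and complete linkage. Name the clusters from your known feeders, and allow for roughly one assignment in four being wrong.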